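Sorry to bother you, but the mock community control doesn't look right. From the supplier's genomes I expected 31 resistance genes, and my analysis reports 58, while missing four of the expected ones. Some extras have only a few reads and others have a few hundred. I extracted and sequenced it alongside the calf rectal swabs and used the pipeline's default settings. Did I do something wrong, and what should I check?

Probably not. Default settings often report one gene as several close relatives, which could explain both the extras and the missing four. Some carryover from the calf swabs is also possible, and catching these problems is what the mock is for.

The quickest test is to map your reads to the supplier's genomes, including plasmids, with Bowtie2, then see where the reads behind each extra land. Good matches point to annotation, while unmapped reads suggest contamination. Then work through these causes, likeliest first:

1. Reads may be split among similar alleles or partial copies of one allele. This can produce extras with hundreds of reads and rename expected genes. In CARD v3.1.4, for example, OXA-33 and OXA-140 are shortened duplicates of OXA-4. Check your own database by aligning the extras' references against their families, and merge any entry wholly contained in an expected allele with that allele. For the rest, group results by gene family, or use KMA, which is designed for redundant databases.
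2. Your expected list may use different definitions. CARD, for example, includes efflux pumps and regulators that ResFinder mostly omits. Annotate the supplier's genomes with your pipeline's database and version.
3. Short partial matches may be passing. Start with at least 90% identity and 80% gene coverage. Hundreds of reads piled on one segment do not establish that a gene is present.
4. Calf material may have reached the mock. Look for unexpected gut taxa and abundant calf genes, such as tet(W) or tet(Q), and check any blanks. Resemblance to a neighbouring well suggests handling, while traces from across the pool suggest index hopping, especially without unique dual indexes.

If any of the four are still missing, inspect their coverage in your mapping. Good coverage means the database or filters lost them. Low coverage across the host genome means insufficient depth or, particularly for Gram-positives, insufficient bead beating.

Should it remain unclear, run simulated reads from the supplier's genomes through the pipeline, since any errors there must be computational. Once the mock looks right, apply the same settings to the swabs. I'd only re-extract if you find substantial calf contamination, and would include a fresh mock and a blank.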